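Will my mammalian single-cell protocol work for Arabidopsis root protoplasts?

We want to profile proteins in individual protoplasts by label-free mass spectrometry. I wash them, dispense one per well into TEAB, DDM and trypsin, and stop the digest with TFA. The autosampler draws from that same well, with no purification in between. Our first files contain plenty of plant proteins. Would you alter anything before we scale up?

What stands out is that your peptides stay acidic from the end of digestion until injection. Low pH suppresses thiol oxidation, so you can reduce cysteines without having to cap them. At present you do neither, which leaves most cysteine peptides invisible.

Make up DTT fresh and include it at 1 mM in 100 mM TEAB (pH 8.5), with 0.01% DDM, which is often sufficient. Combine trypsin (3 ng/µL) with Lys-C (1.5 ng/µL) for fewer missed cleavages. As starting conditions, incubate 1 µL per protoplast at 50 °C for two hours without letting it dry. Stop at once with 3 µL of 0.5% TFA, aiming for pH 2, and cool the autosampler. Remove any fixed cysteine modification from your search.

Human cells can yield almost a fifth more precursors, with a smaller protein gain, but reports vary among labs and plants may differ. Split a plate of comparable protoplasts between no DTT and 0.5, 1 and 2 mM, inject randomly, and search each file independently. If cysteine identifications fade along the queue, check pH and waiting time.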